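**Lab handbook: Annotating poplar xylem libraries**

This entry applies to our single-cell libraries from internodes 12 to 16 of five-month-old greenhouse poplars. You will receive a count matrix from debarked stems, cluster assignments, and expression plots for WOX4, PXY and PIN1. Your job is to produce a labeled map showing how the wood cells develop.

These data come from digesting peeled stems, so most cambial initials were discarded beforehand.

1. Leave the WOX4/PXY/PIN1 peak unrooted, because it may mark differentiating rays. In situ signal near the cambium fits rays too.
2. Sequence microdissected rays, vessels and fibers to obtain independent references.
3. Label endpoints where transcriptome-wide correlation and upregulated-gene overlap agree, because a few markers can mislead.
4. Draw trajectories toward those endpoints to avoid reversing a lineage.
5. Verify photosynthesis gene expression in your ray cluster, since other labs report mixed results and your material may differ.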